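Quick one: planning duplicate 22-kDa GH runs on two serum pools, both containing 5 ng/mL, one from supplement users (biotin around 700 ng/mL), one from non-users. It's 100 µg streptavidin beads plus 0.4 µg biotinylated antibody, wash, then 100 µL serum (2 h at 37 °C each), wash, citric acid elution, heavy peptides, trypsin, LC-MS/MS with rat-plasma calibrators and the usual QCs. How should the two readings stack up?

Each 100 µL aliquot brings in 0.5 ng of GH, about 0.023 pmol, against about 2.7 pmol of antibody, so capture has roughly a hundredfold excess. The supplemented serum also brings about 290 pmol of biotin, enough to fill much or all of the spare streptavidin. That would be serious if antibody and biotin competed for empty sites, but you load and wash the beads before adding serum. Free biotin can only take a site after the antibody lets go.

That release is the loss worth sizing, because escaped antibody would carry its share of GH into the wash, and heavy peptides added after elution cannot correct for it. At 37 °C, a single biotin-streptavidin link has a half-life of several hours or longer, so a singly attached antibody might lose roughly 10 to 25% over two hours when rebinding is blocked. However, conventionally labelled antibodies carry several biotins and generally attach to a densely coated bead at more than one point. All those links must be lost, which should bring the loss down to roughly a few percent. A drop beyond 15% would require mostly single-point attachment or a deliberately reversible tag such as desthiobiotin, and nothing you describe suggests either.

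Further along, the wash removes free biotin, acid releases GH from the antibody, and digestion and ionisation should be the same for both pools. Human GH-binding protein could make recovery differ from that in the rat-plasma calibrators, but the antibody is in large excess, and any remaining bias should affect both pools similarly.

The two pools should both read about 5 ng/mL and agree within ordinary assay precision, roughly 10 to 15%, with no meaningful suppression in the supplement users. Keep the order of coating, washing and then adding serum, because that is what protects the assay.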